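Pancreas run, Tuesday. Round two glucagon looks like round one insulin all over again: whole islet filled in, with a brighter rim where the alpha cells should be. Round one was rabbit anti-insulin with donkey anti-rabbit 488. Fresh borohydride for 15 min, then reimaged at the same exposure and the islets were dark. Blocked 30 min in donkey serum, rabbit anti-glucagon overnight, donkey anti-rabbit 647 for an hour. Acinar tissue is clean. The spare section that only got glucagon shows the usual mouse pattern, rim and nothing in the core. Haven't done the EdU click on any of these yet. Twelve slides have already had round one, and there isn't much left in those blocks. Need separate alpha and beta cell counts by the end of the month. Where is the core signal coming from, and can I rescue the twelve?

The core signal is almost certainly your anti-rabbit 647 binding the round one insulin antibody. Borohydride bleaches the dye but leaves antibodies in place. To confirm, give one bleached section the 647 secondary alone, which should light up the cores.

The twelve should be recoverable. Use a directly conjugated glucagon antibody, blocking first with 5% normal rabbit serum for an hour to occupy leftover anti-rabbit binding sites. Alternatively, use guinea pig anti-glucagon with a secondary cross-adsorbed against rabbit. Test one slide, then register to your insulin images for counting.

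On slides already through round two, alpha cells can be estimated as 647-positive cells that were insulin-negative in round one, although you'll miss bihormonal cells. Keep stripping as a last resort because it risks tissue loss. Click EdU last, since the reaction still works after borohydride, but its signal, at least with AZDye 488, can resist bleaching and carry into later rounds.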